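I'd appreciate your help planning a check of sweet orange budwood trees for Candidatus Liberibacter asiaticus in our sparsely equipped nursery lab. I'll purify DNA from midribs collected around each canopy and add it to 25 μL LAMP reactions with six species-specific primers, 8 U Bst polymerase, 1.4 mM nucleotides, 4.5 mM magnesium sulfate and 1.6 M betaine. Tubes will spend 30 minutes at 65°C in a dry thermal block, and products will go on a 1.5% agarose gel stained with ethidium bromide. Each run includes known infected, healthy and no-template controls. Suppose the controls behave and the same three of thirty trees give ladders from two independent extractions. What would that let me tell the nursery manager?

A ladder is the expected LAMP product, and species-specific primers tie it to L. asiaticus. Getting the same three trees from independent extractions, with clean healthy and no-template controls, makes stray contamination or nonspecific amplification unlikely.

You might wonder whether a simple dry block heats well enough. Bst works across roughly 60–65°C, needs no cycling, and a 25 μL reaction warms within a minute or two. Your infected control amplifies in that same block, and poor heating would tend to lose positives, with no reason to single out the same three trees twice. The block is adequate.

You can tell the manager that those three trees are infected with L. asiaticus on repeat testing. Stop cutting budwood from them, hold plants already propagated from them, and contact the plant health authority about any required confirmation and removal. Report the other twenty-seven as not detected, and keep them under psyllid protection and routine retesting, since early infections can be sparse and patchy.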